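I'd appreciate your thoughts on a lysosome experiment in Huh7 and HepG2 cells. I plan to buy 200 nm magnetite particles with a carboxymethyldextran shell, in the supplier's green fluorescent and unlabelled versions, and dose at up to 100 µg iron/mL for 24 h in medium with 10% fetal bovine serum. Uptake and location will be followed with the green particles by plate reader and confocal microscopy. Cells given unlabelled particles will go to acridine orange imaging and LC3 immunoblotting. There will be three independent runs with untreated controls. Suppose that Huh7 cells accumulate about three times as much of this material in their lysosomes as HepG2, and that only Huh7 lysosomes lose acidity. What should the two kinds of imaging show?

Linking the two sets of images requires the green and unlabelled particles to behave alike. A dye could alter charge or aggregation, but both versions have the same nominal size and carboxymethyldextran shell, and both will acquire adsorbed proteins in 10% serum. The label is a minor component, and it would have to affect uptake very differently in the two lines to create or erase a threefold gap. That is unlikely.

The label could also respond to its surroundings. An exposed fluorescein-type dye would dim in acidic HepG2 lysosomes and brighten in neutralized Huh7 lysosomes. Commercial particles often carry their dye beneath the shell, which limits this effect, and the product specification should settle the point. Even a sensitive dye would exaggerate the ratio without changing its direction.

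Magnetite itself absorbs visible light and could dim acridine orange in loaded lysosomes. To imitate loss of acidity, however, it would have to remove most of the red emission across the cell. Deposits around a micrometre across should cause only partial, local attenuation, and they absorb green at least as strongly as red. Using unlabelled particles for this stain already prevents particle fluorescence from contaminating its green channel.

Confocal imaging should therefore show green cytoplasmic puncta, often perinuclear, in both lines, with clearly more signal per cell in Huh7, roughly threefold if the dye is insensitive to pH. A marker such as LAMP1 would identify these as lysosomes regardless of their acidity. With acridine orange, treated Huh7 cells should show fewer and fainter orange-red puncta and a lower red-to-green ratio than untreated Huh7, because their lysosomes no longer concentrate the protonated dye. Green nuclear and cytoplasmic staining will remain and may increase. Treated HepG2 cells should retain their red puncta and look much like their own controls.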